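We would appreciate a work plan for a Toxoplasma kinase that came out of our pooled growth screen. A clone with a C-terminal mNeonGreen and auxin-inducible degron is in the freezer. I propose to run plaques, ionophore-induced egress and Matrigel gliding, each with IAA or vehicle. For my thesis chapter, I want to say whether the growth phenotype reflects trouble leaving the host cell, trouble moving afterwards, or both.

Thaw the untagged parent along with your clone. A response in plaques or egress will not validate the gliding assay. One CDPK2A line with your tag responds in both, yet its gliding starts below the parent's and auxin adds nothing. With HA replacing mNeonGreen, gliding starts normally and falls by roughly half. Your kinase may behave differently, so test the clone before replacing it.

Begin by confirming depletion, trying 3 hours of 500 µM IAA. Run both lines with IAA and vehicle in each assay, using at least three biological replicates. For gliding, count the proportion that move, as speed alone can overlook the defect.

Judge each assay separately. Keep the clone wherever it matches the parent without IAA, or responds to IAA more than the parent does. If it starts low but responds, state that you may be underestimating the effect.

If gliding starts low and shows no such response, leave “egress only” out of the chapter, rebuild with the degron and HA, and repeat the four-group comparison before assigning the step.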